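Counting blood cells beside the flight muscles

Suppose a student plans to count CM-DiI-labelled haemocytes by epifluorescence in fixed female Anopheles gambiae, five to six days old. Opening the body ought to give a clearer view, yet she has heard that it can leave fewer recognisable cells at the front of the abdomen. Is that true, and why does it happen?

Yes. Dissection can reduce the first abdominal segment's count and make thoracic haemocytes harder to see. Flight muscle torn by the cut can absorb CM-DiI, and the leading explanation is that its fluorescence hides adjacent cells, although cutting could also knock some loose. Because other cells remain visible, the shortfall is easily overlooked. The student should therefore place the unopened mosquito dorsal side up and count through the cuticle at 200–400×, completing the thoraco-abdominal junction and first segment before she dissects.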